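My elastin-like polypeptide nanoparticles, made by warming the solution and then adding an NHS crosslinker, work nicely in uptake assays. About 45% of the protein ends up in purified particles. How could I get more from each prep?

A 45% yield is respectable, and the likeliest gains are in capturing more protein during warming and losing less during purification. Since the particles work, do one mass balance before changing the recipe.

Measure protein in the supernatant of a warm-spun aliquot before crosslinking, in the free fraction after crosslinking and cooling, and at each purification step. Released NHS interferes with UV and BCA readings, so desalt first or use a trace of fluorescent ELP. Then tackle the largest loss.

1. If protein stays soluble when warm, work 10 to 15 °C above the transition temperature measured in your reaction buffer, and equilibrate for 5 to 10 minutes. Extra salt or a higher protein concentration also helps, though both can enlarge the particles.
2. If it assembles but is released on cooling, improve the crosslinking. NHS esters hydrolyse quickly in warm water, so dissolve the reagent just before use, in dry DMSO if appropriate, and add it in two or three portions about 10 minutes apart. Use phosphate or HEPES at pH 7.5 to 8, with no Tris or glycine carried over. Compare your current dose with 1.5 and 2 times as much, since a large excess caps amines instead of bridging them.
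3. If it disappears during purification, use low-binding tubes and do the cleanup cold, when ELP is least sticky. Replace hard pelleting or spin concentration with size exclusion or dialysis through a membrane that comfortably passes free ELP. Check recovery across any sterile filter too.
4. If it ends up in large aggregates, lower the concentration, shorten the warm hold, and quench with about 50 mM Tris before concentrating.

If the losses are spread evenly, running several vials in parallel and pooling them is the easiest route, and it preserves your heating rate. I wouldn't recycle the unincorporated protein, as some of its amines will already be modified.

Compare size, zeta potential and uptake with a current batch before adopting a change, because extra crosslinking alters charge and stiffness.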